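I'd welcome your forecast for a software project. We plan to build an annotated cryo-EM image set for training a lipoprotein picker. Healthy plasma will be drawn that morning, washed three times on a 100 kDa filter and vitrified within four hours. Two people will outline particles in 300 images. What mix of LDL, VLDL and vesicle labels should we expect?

Most people would worry about particles degrading in storage, but same-day vitrification leaves little time for that.

I'd look instead at asking people to outline small objects in a see-through view of a crowded sample. All depths are added together, so abundant little molecules form a texture in which only the bigger objects keep clear edges. Your annotators will be looking for LDL through plasma protein. They will miss much of it, though nobody can yet say what fraction, and a picker trained on their labels could learn to treat real LDL as background.

Expect your confident labels to be mainly VLDL, at 30–80 nm, with occasional vesicles near 50 nm. A 100 kDa membrane holds back antibodies and fibrinogen and passes albumin incompletely, so washed plasma still gives only putative LDL on good grids. Mark 18–25 nm candidates as uncertain, and don't use them as ground truth.

For cleaner VLDL and vesicle examples, use a 35 nm size exclusion column, bearing in mind that it depletes LDL. Get LDL examples from purified material, and check the picker against manual annotations for each preparation, because performance on clean images may not carry over.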